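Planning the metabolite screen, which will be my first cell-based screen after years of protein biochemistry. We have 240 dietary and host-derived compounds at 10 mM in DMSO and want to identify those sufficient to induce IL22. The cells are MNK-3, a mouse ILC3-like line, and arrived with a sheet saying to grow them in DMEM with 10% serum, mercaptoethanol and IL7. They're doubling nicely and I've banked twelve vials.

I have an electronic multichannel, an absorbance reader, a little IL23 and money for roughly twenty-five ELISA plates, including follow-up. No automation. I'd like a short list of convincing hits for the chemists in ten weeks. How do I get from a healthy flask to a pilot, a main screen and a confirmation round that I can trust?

Since you want compounds sufficient to induce IL22, grow the cells in IL7 but wash it out for the assay. IL7 can induce little IL22 alone yet amplify another stimulus, such as IL6, so subtracting vehicle could leave an enhancer looking like an inducer. Whether this happens in MNK-3 needs checking.

I'd screen at 10 µM in duplicate, allowing three weeks and four ELISA plates for the pilot, three weeks and eight plates for screening, and the remainder for confirmation and repeats. Keep one serum lot and a narrow passage range.

In the pilot, compare 20,000, 50,000 and 100,000 cells in 200 µl at 24 and 48 hours, with and without IL7, counting viable cells. Use 0.1% DMSO as baseline and 10 ng/ml IL23 as the positive control. If withdrawal harms survival or the IL23 response, shorten the assay or keep the lowest IL7 dose that works, reporting hits as conditional on it. MNK-3 can secrete IL22 unstimulated, so find a supernatant dilution that keeps both controls on the curve. Then run alternating control wells, aiming for a Z prime above 0.5.

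Screen 60 compounds per culture plate if you use every row, with scattered vehicle and positive controls and PBS in the outer columns. That makes four plates, repeated on another day with positions shuffled. Predilute compounds in IL7-free medium for accurate pipetting, and freeze spare supernatant. Keep IL23 out of compound wells too.

Take compounds exceeding vehicle by three standard deviations in both runs into eight-point dose responses with a WST viability assay. Confirm the best from fresh powder with and without IL7, comparing IL22 per viable cell with each arm's own vehicle. Check Il22 mRNA, and test cell-free wells for ELISA interference.

If nothing scores, rescreen with IL7 or suboptimal IL23, reporting those hits to the chemists as enhancers.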